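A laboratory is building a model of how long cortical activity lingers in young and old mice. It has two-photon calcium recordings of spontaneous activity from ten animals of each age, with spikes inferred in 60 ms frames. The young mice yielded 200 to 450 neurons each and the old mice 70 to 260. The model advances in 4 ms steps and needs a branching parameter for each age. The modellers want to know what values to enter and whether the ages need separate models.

The old mice contribute fewer neurons, and that alone could give their model a shorter memory.

To see why, suppose each spike triggers m others per step on average, with outside input h. Given the summed activity A(t), the expected next value is m·A(t) + h. Iterating makes the slope of A(t+k) on A(t) equal to m^k. Missing spikes at random scales all slopes by one constant, giving r_k = b·m^k. Fitting this curve is multistep regression, and b absorbs the loss.

Imaging, however, follows fixed neurons and sums their spikes into slow frames. The derivation no longer applies, and m can come out low, severely so below roughly 100 neurons, though the bias can vanish very near criticality. Neuron count must therefore be controlled.

1. Sum spikes per frame and fit r_k over common lags spanning several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.
2. Also fit an exponential with an offset and a line. Reject recordings as nonstationary if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. A nonsignificant mean r_k alone does not disqualify a clearly decaying curve.
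3. Refit many random neuron subsets at several sizes, and plot each mouse's m against count.
4. Blind to age, choose one count where the curves level off, provisionally 125 or more. Exclude mice below it and report exclusions by age. Very small counts fail because the bias also depends on the true m.
5. Average repeated draws at that count for each mouse.
6. Check the age difference at other counts, including one restoring excluded mice. Confirm that shuffling time flattens r_k to about zero.
7. Enter m^(4/60) in the model, so that 0.80 becomes 0.985.

Treat these values as probable lower bounds. The thresholds come from one model and matching is an untested precaution, so rely on your own curves. Build separate models only if the difference holds.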